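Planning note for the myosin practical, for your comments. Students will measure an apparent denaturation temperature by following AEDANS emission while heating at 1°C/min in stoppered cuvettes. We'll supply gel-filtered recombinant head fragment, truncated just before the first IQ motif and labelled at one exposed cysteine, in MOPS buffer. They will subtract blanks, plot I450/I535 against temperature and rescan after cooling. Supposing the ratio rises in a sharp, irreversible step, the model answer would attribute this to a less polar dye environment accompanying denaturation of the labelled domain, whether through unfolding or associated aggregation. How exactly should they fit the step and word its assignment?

A rising I450/I535 means that AEDANS emission has shifted blue, consistent with a less polar environment. An exposed dye can become buried in collapsed or aggregated protein, so that direction is reasonable for denaturation.

Could something else change between the cold and hot samples? In a longer myosin head, light chains could dissociate or denature and expose a sticky lever arm, giving a transition that did not belong to the motor domain. This construct ends before the first IQ motif, which removes that explanation. Gel filtration makes free dye and initial aggregates minor concerns, and stoppers limit evaporation. The pH drift of MOPS and the dye's own temperature response should be gradual and reversible, so they would slope the baselines without producing a sharp permanent step. Buffer blanks will not reproduce scattering by aggregates, but both wavelengths lie well away from the usual ultraviolet excitation, and aggregation is already included in the assignment. I am fairly confident that the model answer holds.

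I would have students fit the heating data to R(T) = (1 − f)(a + bT) + f(c + dT), where R is the ratio of blank-subtracted intensities and f = 1/[1 + exp((Tapp − T)/w)]. They should report Tapp with its uncertainty and the heating rate, treating w as an empirical width. Because the change is irreversible and a ratio need not be linear in the denatured fraction, this is the midpoint of the signal and yields no equilibrium enthalpy or free energy.

The practical can run as planned, with this wording: "On heating at 1°C/min, the labelled motor domain showed an irreversible transition with an apparent midpoint of X°C. The blue shift is consistent with a less polar AEDANS environment accompanying denaturation, through unfolding, associated aggregation or both."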